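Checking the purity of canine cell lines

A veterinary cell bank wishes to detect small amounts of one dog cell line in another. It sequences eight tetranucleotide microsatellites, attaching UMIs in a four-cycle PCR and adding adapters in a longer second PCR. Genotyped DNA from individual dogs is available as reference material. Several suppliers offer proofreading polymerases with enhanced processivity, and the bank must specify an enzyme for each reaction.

Such enzymes should not be treated as interchangeable. A contaminant's allele can be hidden by stutter, the gain or loss of a repeat through strand slippage, and neither fidelity nor processivity reliably predicts it. Barcoding with SuperFi II, for example, may produce about double the stutter of Phusion Hot Start II.

Select the barcoding enzyme first. Despite its few cycles, it can affect raw stutter more than the adapter enzyme does. Its errors can also dominate UMI families, so consensus lowers the background without closing the relative gap.

1. Barcode the same reference DNAs with Phusion and each alternative, using one adapter enzyme throughout.
2. Reject candidates that yield too few reads assigned to the loci.
3. At each locus, express n−1, n+1 and other erroneous reads separately as fractions of all assigned reads.
4. Recalculate after consensus, requiring three reads per family, and choose an enzyme with low stutter and few other errors.
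5. Optimize the adapter enzyme, then establish thresholds, remeasuring after any enzyme or lot change.

Evidence for the twofold figure is limited, and this comparison shows whether it holds at canine loci.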